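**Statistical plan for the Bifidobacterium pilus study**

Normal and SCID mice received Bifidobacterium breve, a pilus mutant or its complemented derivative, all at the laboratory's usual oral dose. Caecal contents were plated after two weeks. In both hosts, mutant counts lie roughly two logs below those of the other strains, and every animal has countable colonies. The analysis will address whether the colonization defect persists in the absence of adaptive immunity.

The strains already separate in SCID mice at the usual dose. Lower doses are needed when a mutant matches its parent in an immunodeficient host, where a generous inoculum may have let it catch up. Here the defect is visible, so no titration is required.

We will compare mean log10 counts in SCID mice, report the parent-minus-mutant difference with its confidence interval, and verify restoration by complementation. A supported difference will show that the defect persists without adaptive immunity, while leaving open an additional role in evading it.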